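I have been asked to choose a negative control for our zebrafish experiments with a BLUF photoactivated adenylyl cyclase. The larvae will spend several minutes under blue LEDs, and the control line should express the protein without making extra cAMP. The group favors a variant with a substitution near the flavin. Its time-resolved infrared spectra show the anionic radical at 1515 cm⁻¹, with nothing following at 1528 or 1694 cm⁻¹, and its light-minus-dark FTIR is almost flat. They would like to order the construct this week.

The control has to make essentially no cAMP during minutes of light, and nobody has measured that. A variant with these spectra can still approach wild-type catalytic efficiency.

My first instinct was to count the FTIR as confirmation, but the two measurements have separate blind spots. The pulsed experiment reports yield per excitation, while our LEDs will accumulate the lit state. In a two-state model, its fraction is f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lifetime τ. If τ is seconds, an undetectable yield could activate plenty of enzyme. The FTIR scales with f(light) − f(dark), so anything already active in darkness subtracts out. Either possibility would ruin this control.

Before we order, I need to do the following.

1. I will record visible absorption in darkness and during sustained illumination. A flavin red shift of even a few nanometers would hint at function.
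2. Most importantly, I will assay the candidate beside wild type under continuous blue light, whether or not it shifts. I can couple pyrophosphate release to NADH oxidation and follow 340 nm.
3. I will compare absolute dark rates. An elevated rate suggests a pseudo-lit population, which fold activation alone would disguise as a poor response.
4. I will vary ATP, fit v = kcat[E][S]/(KM + [S]), and report kcat, KM and their ratio, since a lower KM can offset slower turnover.
5. I will verify the rates with quenched reactions, adding the coupling reagents after illumination.

The evidence for such hidden activity is thin, and both explanations remain proposals, so this candidate may really be dead. Still, a few days of assays cost much less than raising the wrong fish line. I will approve it only if its rates are negligible in both light and darkness.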